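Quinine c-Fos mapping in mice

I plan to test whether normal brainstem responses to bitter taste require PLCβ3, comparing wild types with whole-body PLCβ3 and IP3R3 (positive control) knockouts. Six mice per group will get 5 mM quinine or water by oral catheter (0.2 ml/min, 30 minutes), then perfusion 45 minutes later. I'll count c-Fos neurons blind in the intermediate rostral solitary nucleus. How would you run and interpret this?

Run it as planned, with six mice per genotype and stimulus, and test the genotype-by-stimulus interaction using one mean count per mouse. Habituate the animals, match section levels and stain the groups together.

Wild types should show more c-Fos with quinine than with water, and IP3R3 knockouts should lose much of that increase. A reduced increase in PLCβ3 knockouts means that normal responses require PLCβ3. A preserved one argues against a large contribution.

Could the knockout act in the brainstem itself? It could, but that would still be a requirement for PLCβ3, which is what you are testing. The site would matter only if you claimed a taste-cell mechanism.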